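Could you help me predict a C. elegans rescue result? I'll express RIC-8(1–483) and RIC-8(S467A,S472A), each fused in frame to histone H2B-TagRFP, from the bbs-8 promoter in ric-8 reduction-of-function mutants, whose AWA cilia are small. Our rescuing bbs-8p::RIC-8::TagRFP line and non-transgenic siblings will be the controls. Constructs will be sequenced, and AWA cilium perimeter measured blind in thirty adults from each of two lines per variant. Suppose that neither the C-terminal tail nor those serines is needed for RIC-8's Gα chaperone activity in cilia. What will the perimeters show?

Cilium perimeter reports whether enough working RIC-8 reaches its Gα clients to support ciliary growth, so it depends on location as well as activity. Your variants differ from the rescuing control in two ways: they carry the mutations, and they carry histone H2B. H2B drives nuclear import and incorporation into chromatin, which will hold the fused RIC-8 in the nucleus, away from cytoplasmic Gα and a whole dendrite's length from the cilium.

Could enough escape to rescue? Newly made protein passes through the cytoplasm, and overexpression or cleavage might leave a small free pool, so partial rescue is possible. That pool would have to do the job of freely distributed RIC-8, though, and I would expect nuclear sequestration to dominate. Overexpression toxicity is a lesser concern, since your control shows that RIC-8 is tolerated from this promoter, although it doesn't test the histone fusion.

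I therefore expect both variants to leave AWA perimeters small, close to those of non-transgenic siblings and below the RIC-8::TagRFP line, even though the tail and serines are dispensable. You would see the same thing if both were essential, so failed rescue would tell you nothing about either. Sequencing won't expose the problem, but red nuclei with dark cilia will.

Rebuild both variants with TagRFP alone, matching your rescuing construct, and confirm comparable expression and ciliary localisation. Under your assumption, those should restore perimeters to about the control rescue level. If you want a nuclear marker, express H2B separately, for example after an SL2 sequence. If you keep the current fusions, add wild-type RIC-8::H2B-TagRFP, which should also fail to rescue.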